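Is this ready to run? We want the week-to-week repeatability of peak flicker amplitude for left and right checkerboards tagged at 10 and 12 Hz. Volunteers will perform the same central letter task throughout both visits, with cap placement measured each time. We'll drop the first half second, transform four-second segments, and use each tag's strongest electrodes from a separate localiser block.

Reducing a map to its hottest spot calls for care when conditions might alter its outline, because the change can then fall outside that spot. In flicker work, attending towards or away from a stimulus can affect ipsilateral electrodes despite a contralateral maximum, so an analysis at the maximum may miss it.

That requires a contrast between attentional states, and you have none. Attention stays on the central letters at both visits, and the quantity whose repeatability you want is the peak itself.

Go ahead as written. Fix each volunteer's strongest electrodes from the localiser, extract amplitude at those same sites on both visits, and calculate the agreement separately for each tag.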